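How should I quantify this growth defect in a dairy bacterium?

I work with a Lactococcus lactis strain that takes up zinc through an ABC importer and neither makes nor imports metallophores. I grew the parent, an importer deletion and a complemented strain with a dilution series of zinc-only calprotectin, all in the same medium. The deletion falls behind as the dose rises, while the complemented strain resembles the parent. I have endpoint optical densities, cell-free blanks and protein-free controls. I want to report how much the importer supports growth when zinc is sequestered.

Your design answers that question, and the standard normalized comparison is all you need.

The zinc-only protein can mislead in bacteria that have both a direct importer and a broad-spectrum metallophore such as staphylopine. It leaves manganese and iron in solution, where they are thought to interfere with the metallophore's delivery of zinc. The cells then lean harder on the direct importer, whose loss looks more costly than it would with native calprotectin. Your strain neither makes nor imports metallophores, so it has no such route to disrupt. You can go ahead as follows.

1. Subtract the matching cell-free blank from each reading, so that absorbance from the medium and protein is not counted as growth.

2. For each strain and dose, calculate R = (optical density with protein)/(optical density without). This accounts for any growth difference that exists before zinc is withheld.

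3. Calculate the defect as 1 − R(deletion)/R(parent). Zero means the strains are equally sensitive, and 0.5 means that the deletion retains half as much of its untreated growth as the parent does.

4. Repeat the calculation with the complemented strain in place of the deletion. Values near zero tie the phenotype to the missing importer.

5. Do this separately for each independent experiment, then plot the mean and its uncertainty against dose. Keep the doses separate, because the need for the importer changes as zinc becomes scarcer. Mark any dose at which the parent barely exceeds the blank, since the ratio becomes unstable there.

6. State the protein variant, medium, added metals and incubation time in the legend, so that someone else can reproduce the conditions.

You can then describe the curve as the importer's contribution to growth under zinc sequestration by this protein. There is no need to repeat the experiment with other forms of calprotectin to support that statement.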